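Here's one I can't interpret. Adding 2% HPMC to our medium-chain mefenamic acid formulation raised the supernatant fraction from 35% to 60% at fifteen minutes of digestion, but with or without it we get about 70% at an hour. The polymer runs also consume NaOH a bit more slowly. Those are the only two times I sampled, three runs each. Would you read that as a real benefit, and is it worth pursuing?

I'd read it as a plausible early effect that deserves one more experiment, but not yet as a benefit. A 25 point gap is probably real if your triplicates are reasonably tight. However, the control rises from 35% to 70%, which isn't the usual pattern of supersaturation followed by precipitation that HPMC is meant to prevent. It does fit a lipophilic acid loaded near saturation in a medium-chain vehicle, where drug can enter a dense oil and some precipitate within minutes of adding enzyme, then partly return. Your control may have been lower still before fifteen minutes.

There are three explanations I'd consider:

- HPMC may prevent a temporary loss. Drug could oil out or precipitate on dispersion or early digestion, then redissolve as the colloidal phases develop. You would find drug in the control's early pellet or oil, with less in the polymer runs.
- It may change dispersion or separation. Polymer can stabilise fine droplets or slow sedimentation, so your supernatant could include drug in oil or small particles. Look for turbidity or a reduced oil layer, and see whether a harder spin removes the advantage.
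- It may simply delay digestion. The slower NaOH consumption fits this, and the control could just reach its dip sooner. If so, the curves should overlap when plotted against extent of digestion, and the polymer runs may have a dip you missed.

Run both formulations in triplicate with the same pancreatin extract, sampling before enzyme addition and at 5, 10, 15, 30, 45 and 60 minutes and inhibiting lipase immediately. Assay supernatant, pellet and any oil, which may sit just above the pellet, and examine the early pellets promptly under polarised light. Spin a duplicate 15 minute sample harder, and include drug-free digests to correct the titration. Keep the pH closely matched, because mefenamic acid solubility is very sensitive to it.

I'd pursue HPMC if it reduces drug lost to precipitate or dense oil at the same extent of digestion and clearly increases the area under the solubilisation curve. Early availability could matter for an analgesic, so the next step would be a permeation test. If the gain disappears with harder spinning or matched digestion, drop the polymer and try a lower drug load or more surfactant.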